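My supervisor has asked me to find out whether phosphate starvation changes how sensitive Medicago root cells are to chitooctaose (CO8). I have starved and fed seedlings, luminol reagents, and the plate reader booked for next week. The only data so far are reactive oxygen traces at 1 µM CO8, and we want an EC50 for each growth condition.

The obvious first move is to rinse the segments, add a dilution series and compare midpoints. But Medicago root chitinases can consume around half the CO8 in 10 minutes, and secretion continues after rinsing. If starvation changes that activity, I could mistake different digestion for different perception.

I therefore need the enzymes inhibited while the plate is being read. After resting 5 mm segments overnight in water, I will give them 30 minutes in 1 mM acetazolamide. Then I will swap in 200 µL of CO8 with 20 µM luminol, 10 µg/mL horseradish peroxidase and, crucially, 1 mM acetazolamide again. Reading starts at once and lasts 40 minutes.

Both growth conditions get 0.1 nM to 10 µM CO8, with and without inhibitor, at matched pH and 0.1% DMSO. Each series needs its own blank and fitted maximum, since protection should enlarge the burst. I will check for drug artefacts with flg22 and tissue-free peroxide wells.

How far the EC50 moves is uncertain, so I will report all four values, treating the inhibited pair as better, though still apparent, estimates of cellular sensitivity.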